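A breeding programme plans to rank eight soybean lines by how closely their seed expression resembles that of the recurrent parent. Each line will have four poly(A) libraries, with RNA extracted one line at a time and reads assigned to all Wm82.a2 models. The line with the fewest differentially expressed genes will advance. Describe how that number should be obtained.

Model answer: A score made by adding up changed features is fair only if the features represent different things. When one incidental property of a sample is recorded under dozens of headings, a sample that differs in that property is penalized dozens of times.

The incidental property here is rRNA content, and the headings are the ribosomal DNA segments that Wm82.a2 lists as genes. They can satisfy significance, fold-change and abundance criteria together, survive the collapsing of splice variants, and constitute a quarter to a third of the changes in one direction. Unequal carryover is a possible cause, and extracting line by line could tie it to genotype. A line with either more or less rRNA than the parent would look too distant, and the best candidate might be discarded.

Begin by identifying those models through similarity to nuclear and organellar rRNAs, using about 90% identity over 100 bases as a first threshold. Spread each line across extraction batches if possible, and record every library's rRNA fraction. Drop the flagged models, keep one entry per locus, and then normalize and test each line against the parent with identical cutoffs. Rank on the resulting count, and show alongside it the count obtained with rDNA models included.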